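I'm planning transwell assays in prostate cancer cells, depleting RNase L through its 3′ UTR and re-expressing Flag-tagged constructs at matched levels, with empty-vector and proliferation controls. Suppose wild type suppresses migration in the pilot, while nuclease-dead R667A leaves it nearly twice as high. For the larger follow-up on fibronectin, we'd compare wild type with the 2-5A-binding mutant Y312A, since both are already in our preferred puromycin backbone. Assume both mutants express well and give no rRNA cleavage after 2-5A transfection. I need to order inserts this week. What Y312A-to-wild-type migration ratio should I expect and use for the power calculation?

The nearly twofold pilot effect belongs to R667A, and carrying it over to Y312A assumes that the two mutations remove the same migration-relevant function. R667A damages the catalytic site. Y312A impairs binding of the activator while leaving that site intact. Both would fail to cleave rRNA after 2-5A transfection, but that assay reports strong, induced activity, whereas your cells will migrate without added 2-5A.

If suppression requires endogenous 2-5A to activate cleavage, the mutants should behave alike and the ratio could approach two. However, Y312A might retain a little activity against a few transcripts, too little to register as rRNA cleavage. RNase L also associates with cytoskeletal proteins such as filamin A, and R667A might disturb a conformation or interaction that Y312A preserves. In either case, Y312A could suppress migration as well as wild type, giving a ratio near one. Matched expression rules out a simple dosage explanation, and the proliferation controls address cell number, but neither separates these mechanisms. Moving to fibronectin changes integrin engagement, so even the R667A effect may change in size.

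The facts therefore support no particular Y312A ratio, and full rescue is a serious possibility. A study sized for twofold with only those two constructs could return a null that you could not interpret, since either 2-5A binding would be dispensable or the pilot effect would have failed to carry over to fibronectin. The convenience of the existing backbone does not justify that ambiguity when one more insert would resolve it.

Order R667A for the puromycin backbone this week and run it alongside wild type and Y312A. Power the Y312A comparison on the smallest difference you would care about, using the pilot's between-experiment variance in log migration. I would use 1.3, as a design threshold with no claim that Y312A will reach it.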